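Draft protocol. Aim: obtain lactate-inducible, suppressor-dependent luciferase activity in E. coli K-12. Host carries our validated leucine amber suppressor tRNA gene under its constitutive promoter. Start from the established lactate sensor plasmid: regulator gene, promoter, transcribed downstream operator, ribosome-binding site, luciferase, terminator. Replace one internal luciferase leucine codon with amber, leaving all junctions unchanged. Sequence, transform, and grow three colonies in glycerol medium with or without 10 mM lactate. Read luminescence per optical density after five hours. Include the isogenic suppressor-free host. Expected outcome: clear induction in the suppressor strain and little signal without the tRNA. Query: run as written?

Does the edit disturb lactate sensing? I see little reason it should. The promoter, operator and ribosome-binding site keep their established arrangement. The transcribed operator sits in the luciferase messenger, where it already works. The tRNA comes from its own validated gene, so that extra leader cannot affect its folding or processing.

Will suppression give enough active enzyme? The tRNA inserts leucine where leucine belongs, so the completed protein has its original sequence. It must compete with release factor 1, and neighbouring bases affect the outcome. Still, even 10% suppression would leave about a tenth of the parent signal. Luciferase assays usually have ample range for that. Induced and uninduced output should fall by similar factors, largely preserving the induction ratio.

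Could the host without the tRNA glow too? Natural amber readthrough is generally around a percent or less, against tens of percent for a good suppressor. An ordinary internal truncation should leave luciferase inactive. Some K-12 strains carry their own amber suppressors, but this control is specified as suppressor-free.

What about the culture conditions? Glycerol avoids the strong catabolite repression caused by glucose. The cells can consume lactate, but 10 mM is about 0.9 g per litre. A culture starting dilute is unlikely to exhaust that before substantial reporter has accumulated. Five hours allows plenty of expression, and dividing by optical density handles modest growth differences.

I expect clear induction with the suppressor and little signal without it, probably with a lower peak than the parent sensor gives. My confidence is high. Run the protocol as written.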